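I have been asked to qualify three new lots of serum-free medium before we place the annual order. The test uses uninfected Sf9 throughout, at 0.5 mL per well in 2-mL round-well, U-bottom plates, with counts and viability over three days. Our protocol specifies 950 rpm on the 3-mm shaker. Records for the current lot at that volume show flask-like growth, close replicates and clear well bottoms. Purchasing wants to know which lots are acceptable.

Does the existing speed cover what I am about to grow? It would be doubtful if these plates were going to hold Hi5 or baculovirus-infected Sf9. Those cells are bigger, and sinking speed rises with the square of diameter, so they can drop out of suspension under shaking that suits healthy Sf9. For that work, even just amplifying virus, I would use about 1,200 rpm on this orbit.

Here, though, no well ever receives virus and Sf9 is the only line. There will be no swelling from infection. Our records describe the same cells in the same state, plate and volume, which makes them the right evidence for this job. I will stay at 950 rpm.

I will seed everything from one flask, distribute replicates of each lot across the plate, and include the current lot as the reference. The plate gets a breathable seal, 27 °C and about 70% humidity. Each day I will mix and count, and I will pass the lots whose doubling time and viability meet our usual limits.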